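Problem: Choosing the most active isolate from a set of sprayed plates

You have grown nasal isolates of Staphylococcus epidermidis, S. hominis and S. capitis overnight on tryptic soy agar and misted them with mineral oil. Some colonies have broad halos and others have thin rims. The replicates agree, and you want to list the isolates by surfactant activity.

Solution: Test colony extracts too. Halos favor mobile surfactants, so an isolate whose poorly soluble peptides stay nearby may rank too low in every replicate. How often this happens is unknown, so check each isolate. Vortex an unsprayed colony in 500 µL of sterile water for 10 seconds, place 20 µL on flat Parafilm, and measure the diameter after one minute, alongside water and 1% SDS. Wider drops mean greater activity. Report two rankings, using drops for activity recoverable from the colony and halos for reach across agar.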